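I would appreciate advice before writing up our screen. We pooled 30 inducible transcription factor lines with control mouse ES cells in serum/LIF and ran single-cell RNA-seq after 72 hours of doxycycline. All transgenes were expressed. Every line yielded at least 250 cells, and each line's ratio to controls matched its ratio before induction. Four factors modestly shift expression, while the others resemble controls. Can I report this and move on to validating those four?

Yes, your 72-hour data support that reading. The concern with a harvest this late arises when potent factors act within the first day and their cells then dwindle through slower division and death. The best hits become too rare to test, and a 24-hour harvest is needed to recover them. In your pool, every line held its ratio to controls and supplied hundreds of cells. None was depleted, so you have no lost lines to recover by repeating the screen earlier.

Proceed with the ordinary plan.

1. Confirm that the four shifts hold with the screened factors' own genes excluded and with correction for multiple testing.
2. Check whether pluripotency genes fall and lineage genes rise, since a shift alone need not mean differentiation.
3. Report effect sizes and cell counts for all 30 factors, describing the other 26 as having no detectable effect at 72 hours under these conditions.
4. Induce the four candidates individually. If you want to claim commitment, withdraw doxycycline and profile them on day 7.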